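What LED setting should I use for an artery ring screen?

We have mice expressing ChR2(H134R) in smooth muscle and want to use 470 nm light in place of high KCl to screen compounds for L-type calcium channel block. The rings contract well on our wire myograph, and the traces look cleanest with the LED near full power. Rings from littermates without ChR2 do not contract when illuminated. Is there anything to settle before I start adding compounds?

Best answer: Set the light by how much of the contraction nifedipine can remove. Dim light depolarizes the muscle and opens its L-type channels. Bright light apparently lets enough calcium through ChR2 itself to contract the ring without them, so at a few mW/mm² even a perfect blocker leaves most of the force. Minutes of light above roughly 0.1 mW/mm² can also alkalinize the cells, since ChR2 conducts protons. Your littermates lack the channel and can show neither effect.

1. Measure irradiance where the ring sits. Get stable output down to 0.01 mW/mm², using neutral density filters if needed.
2. Record plateau tension from about 0.01 to 7 mW/mm², with many points below 0.2. Give each exposure about seven continuous minutes, because force develops slowly.
3. Repeat in 1 µM nifedipine, after confirming that it nearly abolishes a KCl contraction.
4. Fit both curves to T = Tmax/[1 + (EL50/I)^s], where I is intensity, EL50 is half-maximal intensity, and s is slope.
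5. Calculate 1 − T(nifedipine)/T(control) across the range. Your ceiling is the highest intensity at which block is essentially complete, say 95%.
6. Work below that ceiling, and exceed 0.1 mW/mm² only if you have verified stable intracellular pH. In aorta, expect to settle for around a third of maximal force.
7. Screen on fresh rings with nifedipine as a positive control. Dim the light further if much contraction survives it.

Check that your compounds tolerate blue light, and confirm hits independently, ideally with calcium current recordings, because drugs aimed at other targets can also weaken this contraction.

Calcium entry through ChR2 is inferred from pharmacology, and these rough intensities rest on the aorta of one mouse line. Run the two curves for every vessel type, line, and rig you use.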